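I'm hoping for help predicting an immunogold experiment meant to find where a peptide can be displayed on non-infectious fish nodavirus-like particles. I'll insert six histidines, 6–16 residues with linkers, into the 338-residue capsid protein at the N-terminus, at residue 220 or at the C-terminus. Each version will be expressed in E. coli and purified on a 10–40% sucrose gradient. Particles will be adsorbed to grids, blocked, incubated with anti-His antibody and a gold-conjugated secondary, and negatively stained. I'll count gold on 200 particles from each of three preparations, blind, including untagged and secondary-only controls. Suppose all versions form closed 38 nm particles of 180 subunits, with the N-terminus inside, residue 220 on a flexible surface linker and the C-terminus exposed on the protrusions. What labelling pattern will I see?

Let's imagine that we choose the wrong display site even though the untagged and secondary-only grids are clean. Those controls establish specificity, but they cannot show whether tagged particles survive adsorption. If shells opened, an internal N-terminal tag could look exposed. For that to change our ranking, many particles would have to open while still appearing intact. With closed, gradient-purified particles labelled before staining and drying, we should expect only occasional damaged ones, mostly recognisable under the microscope.

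We could also miss an exposed tag because the antibody cannot reach it. Residue 220 lies nearer the shell than the protrusion tips, so some shielding is plausible. However, it is on a flexible surface linker, and we have 180 copies, of which only a few need to bind. Shielding is more likely to reduce the count than abolish it. We do need an anti-His antibody that recognises internal tags, since some require a free C-terminus.

Might the tags alter receptor binding and cell entry? They might, but our readout involves neither receptors nor cells, so that cannot change this result.

We should therefore see clear gold labelling around the C-terminal and residue 220 particles, probably strongest with the C-terminal tag. Intact N-terminally tagged particles should be near the untagged and secondary-only background, with occasional gold on broken shells. Positive particles will carry far fewer than 180 gold beads because of antibody crowding and the grid-facing surface. The pattern will correctly identify residue 220 and the C-terminus as accessible display sites.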